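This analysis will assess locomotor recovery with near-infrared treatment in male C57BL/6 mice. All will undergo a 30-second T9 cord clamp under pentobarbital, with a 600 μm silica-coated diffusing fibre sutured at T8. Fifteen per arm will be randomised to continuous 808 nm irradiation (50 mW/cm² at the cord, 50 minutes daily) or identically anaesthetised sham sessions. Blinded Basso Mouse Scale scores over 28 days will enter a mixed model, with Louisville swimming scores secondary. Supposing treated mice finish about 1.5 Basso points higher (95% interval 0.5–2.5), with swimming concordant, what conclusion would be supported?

The light leaves the diffusing fibre at T8, scatters through surrounding tissue, and is either absorbed or escapes. Some could miss the T9 lesion, but adjacent mouse segments are only a millimetre or two apart, and 808 nm light spreads over several millimetres. With irradiance specified at the cord, the nominal dose is 150 J/cm² per session. Blood, scar or slight fibre movement could reduce delivery, which would tend to weaken a benefit rather than manufacture one.

Most absorbed light becomes heat, so warming could be mistaken for a photochemical effect. Over roughly 0.2 cm², the incident power is about 10 mW, only part of which is absorbed locally. Conduction and perfusion should limit the rise to roughly a degree or less. Heat is therefore unlikely to dominate, provided body temperature is supported equally during anaesthesia, and it would affect the explanation of the benefit rather than its existence.

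Any tissue effect must then become movement and finally a score. Implant irritation and repeated anaesthesia could alter performance, but both arms receive them, so neither readily explains the difference. Concordant swimming shows that the improvement extends to a task with little weight bearing.

The result would support the conclusion that this implanted 808 nm regimen improves locomotor recovery through 28 days after T9 clamp injury in male C57BL/6 mice. The best estimate is 1.5 Basso points over sham, with benefits from 0.5 to 2.5 compatible with the data. It would not identify the cellular mechanism or demonstrate axonal regeneration.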